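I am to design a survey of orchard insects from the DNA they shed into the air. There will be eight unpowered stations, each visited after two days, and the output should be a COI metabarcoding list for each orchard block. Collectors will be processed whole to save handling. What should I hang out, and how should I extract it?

My instinct is something tacky, but whole processing means that whatever I hang out also gets digested. A coating could improve the catch and then spoil its recovery or amplification. Grease or glue might therefore shorten my lists, and I would report missing insects that were really there.

For airborne vertebrate DNA, stickiness doesn't pay. Dry cotton gauze with DNeasy Blood & Tissue gives around double the taxa of paraffin gauze, though little extra with another kit, and adhesive plate seals give stubborn spurious bands. Chemical interference is only a suggested explanation, and insects may differ.

I'll make sterile cotton with DNeasy my first candidate, lysing for one hour without beads. I'll hang 7.5 cm squares of dry and paraffin gauze on identical mounts, randomise each type between two kits, inspect the amplicons on a gel, and choose by insect taxa per collector.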